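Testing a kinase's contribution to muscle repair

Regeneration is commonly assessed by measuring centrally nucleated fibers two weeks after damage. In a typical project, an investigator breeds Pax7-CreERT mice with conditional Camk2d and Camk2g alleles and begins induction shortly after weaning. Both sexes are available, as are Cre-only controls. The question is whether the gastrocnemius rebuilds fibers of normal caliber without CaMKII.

The muscle should regenerate twice, with the outcome taken from the second round. Resting satellite cells can hold CaMKII protein for at least three months after recombination, and established fibers retain functional genes. A single injury therefore tends to understate the kinase's role, even after a long delay. An initial repair should dilute the stored protein and populate fibers with knockout nuclei.

All animals receive tamoxifen daily for six days and then once a week. At week 8, dosing ends and cardiotoxin is injected. Eight weeks later, myoblasts are isolated from the regenerated muscle of a reserved cohort and immunoblotted against controls. Demonstrated protein loss is the condition for proceeding. The remaining mice are then reinjured in the same muscle, and entire cross-sections are measured 14 days afterward.

The expected reduction is modest, on the order of a tenth. It does not demonstrate failed self-renewal, since fibers share the deletion. Fiber size and Pax7-positive cells should be assessed before reinjury to reveal existing deficits. Persistence itself rests on preliminary evidence and can be checked in satellite cells freshly isolated after induction.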